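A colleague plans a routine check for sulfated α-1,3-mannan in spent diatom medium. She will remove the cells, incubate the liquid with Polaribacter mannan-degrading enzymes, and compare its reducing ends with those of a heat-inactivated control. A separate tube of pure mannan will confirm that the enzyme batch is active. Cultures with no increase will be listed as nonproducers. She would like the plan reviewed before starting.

Most people would begin with exactly this direct digest, but activity on pure mannan doesn't establish activity in medium. These enzymes can fail on unpurified Conticribra weissflogii exudate. That knowledge is anecdotal, and whether it carries over to other diatoms remains open.

The cause might be inhibitory sulfated glycans or simply too little mannan, so she should default to anion exchange, which purifies and concentrates together. For C. weissflogii, she should discard what elutes at 0.5–1.2 M NaCl, keep 1.35–2.5 M and desalt, allowing for a loss of about a fifth.

She should also add pure mannan, near the level that matters, to both sample and buffer, and digest these beside unspiked and heat-inactivated controls. Equal signal gains show that the enzymes work in the sample. A dilution series will establish whether sensitivity is adequate after enrichment and losses. Concentrating and desalting alone is acceptable if both checks pass.

The "nonproducer" label should go. With both checks passed, she should report a blank as "not detected" and give the limit. Otherwise, she should call it inconclusive, enrich and repeat with the spike.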